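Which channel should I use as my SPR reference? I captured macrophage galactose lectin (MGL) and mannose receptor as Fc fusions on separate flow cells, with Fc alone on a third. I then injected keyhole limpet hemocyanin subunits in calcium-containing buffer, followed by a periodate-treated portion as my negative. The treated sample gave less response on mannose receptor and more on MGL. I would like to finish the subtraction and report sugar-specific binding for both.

Subtract the Fc-only channel and buffer injections, and treat the oxidized protein as a separate analyte. It still carries sugars. Periodate cuts vicinal diols, so 3-substituted galactose and GalNAc survive and may become easier to reach. With a galactose-bearing hemocyanin, more MGL binding alongside less mannose receptor binding is what I would expect, although exposure has not been proved to cause it.

Inject native and mock-treated material, then samples oxidized at several doses. Add a PNGase F digest and its matched enzyme-free control, with calcium restored. MGL may be indifferent to digestion, since O-glycans and core α1-3-fucosylated N-glycans remain.

Next, reduce residual aldehydes and reinject the oxidized sample alone, with GalNAc, and with EDTA, using matched blanks. Lectin binding should survive reduction and drop with either inhibitor. Also pass an oxidized nonbinding glycoprotein over MGL. Your falling mannose receptor response already argues against general stickiness.

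Finally, check particle size, because periodate can crosslink subunits, and greater mass and avidity affect SPR responses. Report each receptor separately, and call neither treated sample sugar-free.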